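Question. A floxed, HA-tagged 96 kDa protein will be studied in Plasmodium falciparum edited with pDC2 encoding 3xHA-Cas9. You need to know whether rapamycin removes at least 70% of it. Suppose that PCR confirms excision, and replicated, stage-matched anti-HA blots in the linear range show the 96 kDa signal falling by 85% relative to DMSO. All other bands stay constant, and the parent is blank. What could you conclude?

Model answer. The estimate treats one band as one protein, although anything detectable that migrates with it is included. Whey peaks in enzyme-treated milk can overstate survival, probably because cross-linked products elute with them. Here, retained 3xHA-Cas9 can give a 168 kDa band and a presumed fragment near 95 kDa, which a blank parent does not exclude.

That fragment may well be present, but it would mislead us only by making sufficient depletion look insufficient. Excision does not remove Cas9, and a constant background added to both lanes makes the percentage fall smaller. Since the combined signal drops by 85%, the target must drop by at least that much. The line meets the 70% requirement, and no further control is needed to say so.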